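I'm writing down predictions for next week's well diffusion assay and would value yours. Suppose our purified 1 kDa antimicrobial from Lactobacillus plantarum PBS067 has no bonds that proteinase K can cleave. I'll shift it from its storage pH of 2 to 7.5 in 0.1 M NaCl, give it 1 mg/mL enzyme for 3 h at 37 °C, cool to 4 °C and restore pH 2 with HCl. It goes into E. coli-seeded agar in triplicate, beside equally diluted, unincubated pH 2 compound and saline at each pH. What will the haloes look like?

Protease sensitivity tests assume that the material survives the digestion conditions, so that any loss can be blamed on cleavage. Your treated sample spends three hours warm at pH 7.5 while its comparator does not, and any permanent damage from that exposure would look like digestion.

Does your compound have the stability that the method needs? At 1 kDa, it is the size of a peptide of about nine residues, with essentially no tertiary fold to lose irreversibly. A change in charge or solubility should generally reverse when you restore pH 2. Chemical damage remains possible, and some bacteriocins, such as nisin, are less stable near neutrality. However, a clearly smaller halo would take something like a 50% loss, meaning a half-life of roughly three hours or less under mild conditions. That would call for an unusually labile group, and storage at pH 2 is not in itself evidence of one. I would expect only a minor loss.

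The readout also assumes that the vehicle is inactive. Saline at pH 2 contains about 10 mM acid, or roughly 1 µmol in a 100 µL well, which the peptides in nutrient agar should largely buffer within a short distance. It could affect the very edge of the well, but is unlikely to produce a substantial zone or conceal the loss of one.

I would write down that the proteinase K-treated compound gives clear haloes about the same size as the equally diluted, unincubated compound, probably within a millimetre or so. Saline at pH 7.5 should give no halo, and saline at pH 2 should give none or a very thin rim. If the treated haloes do unexpectedly shrink, run the same pH shift and incubation without enzyme before concluding that the compound was cleaved.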